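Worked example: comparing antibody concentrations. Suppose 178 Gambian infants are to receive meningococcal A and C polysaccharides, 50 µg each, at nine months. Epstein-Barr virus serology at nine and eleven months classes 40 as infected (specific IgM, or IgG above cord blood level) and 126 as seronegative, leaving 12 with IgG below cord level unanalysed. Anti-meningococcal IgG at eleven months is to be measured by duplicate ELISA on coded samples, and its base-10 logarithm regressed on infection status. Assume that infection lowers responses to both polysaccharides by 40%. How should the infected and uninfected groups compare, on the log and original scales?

Let's put the effect on the board. A 40% reduction multiplies concentration by 0.60, and the base-10 logarithm of 0.60 is −0.22. Now we ask whether anything else separates the groups.

The 12 excluded infants may well be uninfected, with leftover maternal IgG. Dropping them matters only if their vaccine responses differ from those of the other uninfected infants, and residual antibody to Epstein-Barr virus gives little reason for that. They would make up 12 of 138, so even a twofold difference would move that group's mean by only about 0.03 log units, against our 0.22.

We also read infant sera against a reference that is usually adult serum, whose antibodies may bind with different avidity. Any proportional calibration error is shared by both groups and cancels in the ratio. An assay floor would not cancel, and infants do respond modestly to plain polysaccharides, especially group C. However, many readings would have to sit at that floor to shrink the gap much, and post-vaccination IgG is ordinarily measurable by ELISA even when it protects poorly.

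So for both A and C, we expect the infected group's mean log concentration to be about 0.22 lower. On the original scale, its geometric mean should be about 60% of the uninfected group's, making the uninfected value about 1.67 times as high. The absolute gaps can differ, so that 5 µg/mL would become 3, while 2 would become 1.2. Assuming a rough standard deviation of 0.45 logs, our coefficient would have a standard error near 0.08.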